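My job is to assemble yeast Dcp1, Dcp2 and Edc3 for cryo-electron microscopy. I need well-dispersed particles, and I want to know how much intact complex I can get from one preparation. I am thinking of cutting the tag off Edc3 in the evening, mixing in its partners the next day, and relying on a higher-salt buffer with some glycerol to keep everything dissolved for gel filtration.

The overnight gap is the part I should change. Free Edc3 condenses readily, and salt and glycerol are poor bets for reversing that, even if not every dose has been tried. Arginine does disrupt the condensates, but I would need more after a day than after an hour. I want as little as possible, since additives can reduce image contrast.

So I'll cleave a test portion in the morning. An hour after droplets show, I'll set up buffer, NaCl, glycerol and an arginine ladder at one pH and protein concentration, then repeat on day-old material. I'll image, spin, run the supernatants on a gel and check decapping stimulation, because a clear tube could still hold useless protein. Never-condensed Edc3 with each additive will tell me about assay inhibition.

I don't know that these results will carry over to grid concentrations, or that the complex survives arginine, so I'll check co-elution too. If the usual additives fail, I'll use the smallest arginine dose that gives active complex and assemble it that same day.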